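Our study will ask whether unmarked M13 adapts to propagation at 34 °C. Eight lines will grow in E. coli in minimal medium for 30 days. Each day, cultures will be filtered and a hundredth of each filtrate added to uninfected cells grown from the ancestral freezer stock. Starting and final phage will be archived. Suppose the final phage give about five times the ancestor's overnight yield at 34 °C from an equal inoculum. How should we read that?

We will read a reproducible increase as evolution of higher phage yield under the passage conditions.

Serial passage can mislead when the infected bacteria themselves are diluted onward without fresh hosts. M13 can then disappear from most populations while the bacteria evolve faster growth on their own. In this design, only filtrate moves forward, and it meets susceptible ancestral cells every day. The phage already have a continuing host supply, and no bacterial lineage carries over to evolve. The transfers need no supplement, and the ordinary comparison applies.

1. We will amplify starting and final phage once on the ancestral host under identical conditions, so that storage history does not distinguish them.
2. We will titre these stocks by plaque assay on ancestral lawns. Titre equals the plaque count divided by the product of the dilution and the volume plated in millilitres.
3. We will infect equal numbers of ancestral cells with equal numbers of plaque-forming units in the passage medium at 34 °C. An uninfected culture will check for contamination.
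4. After the usual overnight interval, we will filter and titre each culture. The whole assay will be repeated on three separate days, always including the starting phage.
5. For each line and day, we will calculate d = log₁₀(evolved yield / ancestral yield), then average across days. A fivefold gain corresponds to d of about 0.7.
6. We will report each line's value and the overall mean with a 95% confidence interval, treating the eight lines as the evolutionary replicates and allowing for error in the shared ancestral measurement.

If the mean is near 0.7 and its interval excludes zero, we will conclude that the phage evolved roughly fivefold higher yield on the ancestral host at 34 °C.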